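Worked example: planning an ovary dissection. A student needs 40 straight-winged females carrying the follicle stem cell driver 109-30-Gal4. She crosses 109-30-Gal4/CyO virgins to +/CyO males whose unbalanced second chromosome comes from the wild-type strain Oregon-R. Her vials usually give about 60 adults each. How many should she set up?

About four vials will do on average. The driver is inserted in *sickie* (*sick*) and counts as a *sick* mutant chromosome, so check what lies opposite it. Over the lethal allele sick^NP0608, which it fails to complement, straight-winged adults would be essentially absent. Here the opposite chromosome is wild type and supplies working *sick*, so ordinary ratios apply. CyO homozygotes die, leaving one third of adults straight-winged, and half of those are female. Each vial should give 60 × 1/3 × 1/2 = 10 suitable females. A fifth vial provides a margin.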